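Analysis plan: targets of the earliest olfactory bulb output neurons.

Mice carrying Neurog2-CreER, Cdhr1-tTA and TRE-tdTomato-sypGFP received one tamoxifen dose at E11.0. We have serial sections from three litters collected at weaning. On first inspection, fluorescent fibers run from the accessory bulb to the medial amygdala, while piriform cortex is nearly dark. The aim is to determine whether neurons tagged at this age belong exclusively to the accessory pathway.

Fluorescence depends on both recombination and the reporter's performance in each cell type. TRE-tdTomato-sypGFP barely displays main bulb mitral axons, so a mixed population would look accessory-specific in every litter. Two checks will therefore precede any claim of exclusivity.

First, we will induce at E12.5, when mitral tagging peaks. If mitral axons remain undetectable, the dark piriform cortex at E11.0 will be classed as uninformative.

Second, we will repeat E11.0 induction with ROSA26-TRE-mGFP, holding drivers, dose and collection age constant. Piriform axons traceable to labeled mitral cells will count as evidence of capture, even if only this reporter reveals them. Processes of local neurons will be excluded.

Tau-mGFP-nLacZ nuclear counts at both ages will establish which cells recombine. For each reporter and subtype, we will calculate density (labeled cells divided by layer length) and composition (subtype count divided by all labeled cells). Bright membrane GFP fibers may obscure cell bodies, so these counts will not serve as correction factors.

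We will conclude exclusivity only if reporters able to display mitral cells agree on their absence.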